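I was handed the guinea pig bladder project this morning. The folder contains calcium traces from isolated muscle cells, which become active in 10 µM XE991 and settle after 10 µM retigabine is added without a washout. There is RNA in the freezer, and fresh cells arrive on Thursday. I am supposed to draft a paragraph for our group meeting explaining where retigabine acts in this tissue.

I can't call this off-target until I know how complete the block was. That dose leaves Kv7.5-containing channels with roughly half their current, which retigabine can boost beyond baseline. Blocked Kv7.4 would scarcely recover.

I'll identify the subunits by quantitative PCR, then clamp Thursday's cells in vehicle (Iv), XE991 (Ix) and both drugs (Ir). If plenty of current survives and (Ir − Ix)/(Iv − Ix) approaches or exceeds one, Kv7 could explain the settling. Settling despite near-total block would point elsewhere. Reports conflict, so I need to test this in bladder myself.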